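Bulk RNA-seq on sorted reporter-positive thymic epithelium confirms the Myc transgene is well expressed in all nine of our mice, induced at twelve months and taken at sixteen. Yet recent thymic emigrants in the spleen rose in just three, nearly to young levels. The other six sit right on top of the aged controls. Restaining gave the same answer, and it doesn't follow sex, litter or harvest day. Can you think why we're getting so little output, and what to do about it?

My best bet is that only those three thymuses regrew. Inducing Myc in aged epithelium can leave most thymuses small even when the transgene is well expressed. The cause is unknown, and three of nine needn't mean anything went wrong.

Plot thymus weight or cellularity against emigrants for each mouse. Since sorting on the reporter hides poor coverage, also check your sort files for the reporter-positive percentage of all EpCAM-positive, CD45-negative cells, splitting cortical from medullary cells if you can. Confirm on sections if any tissue remains, since digestion recovers cortical epithelium poorly.

I expect similar coverage with six small thymuses. They may have had too little responsive epithelium left, or too few incoming progenitors. Count early thymic progenitors, and stain epithelium for Ki67 and cleaved caspase-3, since Myc can also kill cells. Your RNA-seq can already show whether Myc targets, Foxn1, Dll4 and Kitl differ in responders. You could pilot induction at six to nine months, or a lower dose if cells are dying, but neither is an established fix.

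Only if coverage is low in the six would I work on more uniform induction. With tamoxifen, dose by weight and add a second course. With dox-on, use fresh chow, typically 625 mg/kg, and monitor intake. If coverage stays patchy, suspect silencing or a weak driver. Check zygosity and copy number, with another driver as the fallback.

If all nine regrew, look downstream. A pileup of mature CD62L-high, CD69-low single positives suggests poor egress, whereas normal thymocyte profiles with emigrants in blood suggest poor splenic retention. Use absolute counts, because expanded memory cells in old spleens dilute percentages.

For the next cohort, plan on roughly a third responding until you know your own rate. For ten responders, induce about 30, or nearer 40 to be safe. After at least three months, and before any challenge, classify them by ultrasound, with a cutoff calibrated against thymic cell counts, such as 1.5 times the aged control mean. Analyze enlarged, unenlarged and inducer-treated littermates separately, since pooling dilutes the effect. Regrowth isn't randomized, so check baseline health and also report the response fraction and pooled comparison. Bleed for emigrants before induction and monthly afterward to separate late or transient responses from true failures.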